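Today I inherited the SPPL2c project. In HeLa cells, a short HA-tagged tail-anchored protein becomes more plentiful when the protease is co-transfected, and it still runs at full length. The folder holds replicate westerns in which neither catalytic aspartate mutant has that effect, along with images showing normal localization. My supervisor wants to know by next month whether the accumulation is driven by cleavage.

What did those mutations actually remove? They removed catalysis, but perhaps also the contact through which SPPL2c could shelter this protein. Either loss would give me these westerns. I need to stop cleavage with both aspartates left in place.

I will make a PAL-motif mutant and confirm its expression and location. It goes alongside vector, wild type, the existing mutants and an active control mutated beside an aspartate, all checked on a known substrate. From normalized HA signals I will estimate R = (mutant − vector)/(wild type − vector), with error bounds. I also need HA pull-downs, corrected for HA recovery, with SPP as the same-compartment comparison.

If the inactive PAL construct gives R around one, I can drop cleavage as a requirement. Weak binding by the aspartate mutants would then point to protection at the active site. If every dead enzyme fails yet binds, I will lean toward proteolysis. If they all let go, I still won't know. With only one partner as precedent, I cannot assume the outcome. Transcript levels, turnover and endogenous protein come next.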